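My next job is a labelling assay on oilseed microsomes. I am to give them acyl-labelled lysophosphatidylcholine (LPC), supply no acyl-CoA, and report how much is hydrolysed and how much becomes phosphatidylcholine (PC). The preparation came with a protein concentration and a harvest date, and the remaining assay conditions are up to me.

What stands out is that nobody has recorded how much LPC these membranes already contain. I need that number to choose a dose. If I go far above it, I may push the products towards free fatty acid and end up reporting a preference that I created.

So I will run an extract on TLC and measure the LPC band by gas chromatography of its methyl esters, with an internal standard. That gives me E, the nmol per tube. Safflower's 14 nmol/mg or so is only a guide. My addition, A, will sit at or just beneath E. Support for the dose effect is slim, so my 15-minute time course at 30 °C gets companion tubes at 0.5, 2 and 5 times E.

Label in diacylglycerol has probably passed through PC, so I will combine both as T and report T/(T + H), where H is fatty acid label.

Native LPC will also dilute my tracer about twofold. Assuming it behaves like the added material, I can estimate nmol PC as T/(2S), with S = stock specific activity × A/(A + E).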